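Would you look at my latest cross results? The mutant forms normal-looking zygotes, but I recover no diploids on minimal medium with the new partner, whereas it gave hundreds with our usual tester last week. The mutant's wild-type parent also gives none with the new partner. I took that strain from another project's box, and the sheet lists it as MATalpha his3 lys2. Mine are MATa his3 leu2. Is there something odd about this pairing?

Yes, both strains are his3, so the diploid has no working HIS3 and cannot grow on unsupplemented minimal medium. The leu2 and lys2 mutations complement each other, but the histidine requirement remains. That explains the normal zygotes and why the wild-type parent fails too. Your usual tester presumably carries a functional HIS3.

Repeat the selection on minimal medium with 20 mg/L histidine, or on synthetic complete lacking leucine and lysine. Either lets the diploids grow while selecting against both parents. To use existing minimal plates, spread about 200 µL of sterile 2 mg/mL histidine on each and let it soak in. You may even rescue this experiment by replica plating last time's crosses onto them.

For a fresh cross, mix the strains on YPD for four to six hours or overnight at 30°C, then transfer to selection and allow two to three days. Include each parent alone, neither of which should grow, and the wild-type cross as your positive control.

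If that cross still gives nothing, check the borrowed strain on dropout plates, since the sheet may be incomplete and another shared requirement, such as ura3, would have the same effect. You can also pick zygotes directly onto YPD with a dissection needle. Nothing here suggests a mating defect in your mutant.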